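When you match neural network layers to regions of human auditory cortex using fMRI, the best layer is highly reproducible yet depends on the similarity metric. Across networks and regions, group-averaged layer assignments replicate closely between independent groups hearing the same sounds, using either regression or representational similarity analysis (RSA). Yet the two metrics' assignments agree only weakly with each other. Bootstrapping or replicating under one metric therefore overstates how firmly a region is tied to a layer, because it measures sampling noise and cannot reveal dependence on the method.

The cause is unknown. One possible reason is that regression can downweight features the brain lacks, whereas RSA counts them all. Differences in normalisation and voxel pooling could also be responsible. Either way, more participants will not remove a systematic difference. Running both metrics is a workable way to expose the disagreement, though it does not tell you which is right.

1. Assign layers both ways in each participant. For regression, predict each voxel from each layer's time-averaged activations with cross-validated ridge regression, choose the layer with the highest noise-corrected explained variance, and take the median across the region's voxels. For RSA, z-score units and voxels, compute one minus the Pearson correlation between response patterns for every stimulus pair, and choose the layer whose dissimilarities have the highest Spearman correlation with the region's. Express each choice as relative depth from 0 to 1, and average across participants.

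2. Estimate each metric's reliability by correlating its depths between two independent groups, across many network-region pairs (60 is workable); participant halves are a reasonable substitute for separate groups. Then correlate the same depths between metrics. Agreement well below both reliabilities means that your assignments depend on the method.

3. Claim only what survives both metrics, which may be just a coarse ordering of regions. Test regional depth differences separately under each metric, paired within network. Among trained networks that outpredict a standard spectrotemporal filter model, both metrics place non-primary auditory regions deeper than primary cortex. An ordering among the non-primary regions isn't established.

This disagreement is known for time-averaged auditory fMRI with one set of natural sounds. Its size in other senses, recording methods or stimulus sets isn't established, so do not assume that they are free of it. In the auditory case, overall scores of whole networks largely agree between metrics, so one metric is a reasonable guide for broad comparisons of networks. For mapping layers to regions, run both by default, base your claim on the ordering they share, and treat an exact best layer as specific to the metric that chose it.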